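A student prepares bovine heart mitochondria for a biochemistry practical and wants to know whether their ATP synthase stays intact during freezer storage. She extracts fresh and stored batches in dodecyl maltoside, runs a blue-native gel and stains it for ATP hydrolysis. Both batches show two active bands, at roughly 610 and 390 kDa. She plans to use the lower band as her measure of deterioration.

**1. Does the lower band prove that the enzyme had already come apart?**

No. It is probably free F1, which still hydrolyses ATP, but Coomassie G-250 can itself strip F1 from Fo. The effect may differ between batches, and another detergent would not exclude it while the dye remained.

**2. How should she measure intactness?**

She should use high-resolution clear-native PAGE, with no Coomassie at any stage. She extracts both batches at equal detergent-to-protein ratios, loads with glycerol and Ponceau S, and supplies charge through 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. After a 4°C run that keeps the front on the gel, she blots for ATP5A. Holoenzyme signal over total lane signal estimates the intact fraction semi-quantitatively.

**3. Could she simply correct her original numbers?**

She could not, because the evidence for dye-induced splitting is qualitative and provides no correction factor. She can test for it by dividing one extract between the two methods. If F1 appears only with Coomassie, the assay probably created it.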